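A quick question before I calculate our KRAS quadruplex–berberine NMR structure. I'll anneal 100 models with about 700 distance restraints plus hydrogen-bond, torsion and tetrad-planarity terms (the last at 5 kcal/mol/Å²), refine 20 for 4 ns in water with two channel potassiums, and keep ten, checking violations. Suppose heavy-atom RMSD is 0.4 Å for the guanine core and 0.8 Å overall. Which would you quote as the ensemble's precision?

The planarity term catches my eye, because it acts on the very guanines that give you 0.4 Å. Together with the hydrogen-bond restraints, it tells every model to build the same flat tetrads, so some of that agreement is put in by hand. Could it make the number misleading?

At 5 kcal/mol/Å², with thermal energy around 0.6 kcal/mol, out-of-plane displacements of roughly a quarter to a third of an ångström are still affordable. So it discourages buckling without freezing the bases, and stacked, hydrogen-bonded tetrads around potassium ions are close to planar anyway. It also does little to set the twist between tetrads, the backbone, the loops or the berberine positions. Those depend on your other restraints and the force field. About 700 distances is a substantial set for a quadruplex this size, probably around 30 per nucleotide, and refinement in water lets the geometry relax. The term may tighten the core a little, but I see no reason to think it would change how you describe the ensemble. A core at 0.4 Å with looser loops and ends is what I'd expect from a well-defined quadruplex.

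I'd quote 0.8 Å over all heavy atoms as the ensemble's precision, and give 0.4 Å for the guanine core alongside it. The overall figure describes the whole structure, while the core figure shows where it is best defined. Say which atoms you superimposed, whether berberine is included, and whether the values are mean pairwise RMSDs or deviations from the mean structure, since pairwise values run about 1.5 times larger for ten models. List the planarity term with the other restraints and violation statistics as usual.

For the paper, you could write: “The ten final structures have a heavy-atom RMSD of 0.8 Å overall and 0.4 Å for the G-tetrad core.”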